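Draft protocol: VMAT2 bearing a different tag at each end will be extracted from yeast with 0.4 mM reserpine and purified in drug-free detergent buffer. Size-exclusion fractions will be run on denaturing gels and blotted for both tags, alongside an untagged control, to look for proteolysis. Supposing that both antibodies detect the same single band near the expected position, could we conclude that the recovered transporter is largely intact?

Comments: Adding a ligand early and then washing for hours leaves its final presence uncertain. With reserpine, VMAT2 can end up empty, and any larger peak may be a host complex. Results vary between labs and the cause is unknown, so a claim of bound drug would call for dosing after purification and checking occupancy.

Your claim concerns only the polypeptide. Neither an empty pocket nor a noncovalent partner can put both tags on a cleaved chain in a denaturing gel. The conclusion would hold either way, so proceed as drafted.

1. Extract and purify as described.
2. Blot the fractions and control for both tags.
3. Check that the signals coincide and are absent from the control.
4. If so, report that the detected transporter is largely intact.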